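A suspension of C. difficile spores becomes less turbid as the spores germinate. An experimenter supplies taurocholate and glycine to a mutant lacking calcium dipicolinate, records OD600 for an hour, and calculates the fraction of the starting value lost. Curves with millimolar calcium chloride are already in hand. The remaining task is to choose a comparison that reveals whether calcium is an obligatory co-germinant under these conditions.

Most people would first remove all the calcium they could. To see why that fails, write a schematic rate at free calcium concentration c:

rate = T(c) × [G + S(c)].

G is the response to taurocholate and glycine. S is calcium's co-germinant contribution, which matters from tenths of a millimolar upward. T runs from zero to one and represents an apparent low-micromolar requirement, probably for a cofactor.

The question is whether G exceeds zero. Depletion sends T toward zero, erasing the rate whatever G is. Untreated buffer without added calcium preserves T while leaving S negligible. That is therefore the correct negative condition, and germination there shows the signal is dispensable.

To probe T separately, titrate EGTA from zero to 50 µM, most finely between 2 and 10 µM. At the lowest strongly inhibitory dose, run no addition, EGTA, equimolar CaCl2, and both. Even partial rescue supports T if calcium alone does nothing. If it stimulates, that dose cannot separate the terms.

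T remains inferred, because its target is unidentified and EGTA also captures other metals.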